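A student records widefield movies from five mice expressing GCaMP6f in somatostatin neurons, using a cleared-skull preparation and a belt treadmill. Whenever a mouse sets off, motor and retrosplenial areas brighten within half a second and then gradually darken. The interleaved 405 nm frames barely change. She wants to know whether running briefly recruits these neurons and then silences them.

Question 1. Does the fast rise, with its steady reference, prove recruitment?

It does not. Through cleared skull, changing blood absorption can brighten and then darken even plain GFP, and 405 nm light can miss this.

Question 2. What would support recruitment?

She should image GFP-only mice matched for preparation, expression, optics and speed, process them identically, and subtract their onset-aligned ΔF/F. Only a clear excess counts.

Question 3. Would a glass window settle the silencing?

It would not. Limited evidence suggests that glass largely removes the fast artifact but leaves the slow decline, so she still needs GFP controls.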